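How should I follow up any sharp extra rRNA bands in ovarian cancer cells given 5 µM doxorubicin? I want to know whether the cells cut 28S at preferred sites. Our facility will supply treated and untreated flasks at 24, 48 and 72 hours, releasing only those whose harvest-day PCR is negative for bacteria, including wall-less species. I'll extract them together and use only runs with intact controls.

Damage during extraction is the usual fear, but intact controls processed alongside will argue against it.

A subtler issue is that you are crediting the cells with whatever happens in their flask. Established stocks can house other organisms whose effects pass for the cells' own. With doxorubicin, Mycoplasma can turn the normally diffuse rRNA fragments into a few crisp bands. That requires an infection in the cultures being extracted, however, and your facility's PCR covers this group of bacteria in those very flasks.

You can therefore pursue sharp bands as candidate cleavage products. Run northern blots across the time course, probe for both ends of 28S, and use the fragment lengths to locate the likely cuts.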